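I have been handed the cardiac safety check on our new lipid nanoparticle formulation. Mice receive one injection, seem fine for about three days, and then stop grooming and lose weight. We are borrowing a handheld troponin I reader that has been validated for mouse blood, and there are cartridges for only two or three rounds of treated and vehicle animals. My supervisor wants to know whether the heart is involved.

My instinct is to save the cartridges for sick mice. But the reader detects recent leakage, which could be over by then even with the heart still damaged. Testing straight after injection could be too soon. I can't fall back on stained sections either, since they can look normal despite injury.

So I'll test while the mice look healthy, at 24 hours and again at 48, with any spare round at 6–8. Labs disagree on whether troponin drops after 36 hours or lasts through 48, so I should check our own time course when supplies allow.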